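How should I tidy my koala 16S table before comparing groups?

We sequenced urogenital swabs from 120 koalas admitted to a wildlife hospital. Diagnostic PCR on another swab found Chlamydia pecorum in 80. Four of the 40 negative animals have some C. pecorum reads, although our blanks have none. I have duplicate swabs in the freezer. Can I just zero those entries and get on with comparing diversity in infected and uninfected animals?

Your two results come from two swabs, each carrying a different portion of whatever was there. A light or patchy infection can reach the sequencing tube and miss the diagnostic tube, however low the PCR's detection limit. Zeroing those entries could hide infected animals among your controls.

Work out p(1−Se)/[p(1−Se)+(1−p)Sp], the infected proportion of negatives, from prevalence p, clinical sensitivity Se and specificity Sp. At your prevalence, assuming near-perfect specificity and 90% to 98% sensitivity, you would expect roughly two to seven missed infections. Four fits comfortably.

Extract those animals' duplicate swabs separately and run replicate C. pecorum qPCR. Add blanks and koalas negative by both methods, since similar positivity there would make the confirmation doubtful. Also check whether the four libraries sat beside heavily infected samples.

Count confirmed animals as infected, keep diagnostic positives infected even without reads, and compare diversity using both old and new labels.

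In women from high-prevalence settings, most such chlamydial cases are expected to confirm, on limited evidence. Don't assume that rate for koalas. Your duplicates will let you check.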